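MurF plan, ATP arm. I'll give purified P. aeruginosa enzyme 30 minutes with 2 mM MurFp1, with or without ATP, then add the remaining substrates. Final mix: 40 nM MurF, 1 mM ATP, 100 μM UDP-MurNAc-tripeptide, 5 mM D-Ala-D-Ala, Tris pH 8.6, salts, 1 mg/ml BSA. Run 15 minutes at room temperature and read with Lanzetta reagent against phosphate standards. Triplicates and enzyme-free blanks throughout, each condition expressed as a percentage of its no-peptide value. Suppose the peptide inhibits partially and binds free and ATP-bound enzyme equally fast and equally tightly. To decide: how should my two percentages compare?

Lanzetta reagent reports inorganic phosphate from any source, so I need to ask whether the two arms could differ in phosphate even when peptide occupancy is identical. Both give the peptide 30 minutes to bind, and I take both to finish at 1 mM ATP.

My first concern is that one arm holds ATP for 45 minutes and the other for 15. Phosphate in the stocks, spontaneous hydrolysis and hydrolysis in the acidic reagent all appear in matched enzyme-free blanks, as does any colour or turbidity from the peptide. Those blanks would miss ATPase activity in the enzyme preparation. However, MurF normally cleaves ATP by phosphorylating the tripeptide substrate, which is absent during preincubation, so I would mostly need a contaminant. As a rough example, a peptide-insensitive ATPase running at 5% of the ligase rate would turn a true 50% into about 52% without ATP preincubation and 57% with it. That is a small gap, and I have no reason to expect that much contamination in purified enzyme at 40 nM. A well lacking tripeptide would reveal it.

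I also wonder whether ATP stabilises MurF during the wait. It might change the raw signals, but each arm has its own no-peptide control, so a common loss of activity divides out. That cancellation would weaken if the controls approached exhaustion of the 100 μM tripeptide, which the phosphate standards will show. With similar active enzyme in both arms, depletion would understate inhibition equally in each.

If the peptide did nothing, I would get about 100% in both arms. With partial inhibition and binding that is indifferent to ATP, I expect the two percentages to be equal within error and both below 100%, even if the raw phosphate values differ.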